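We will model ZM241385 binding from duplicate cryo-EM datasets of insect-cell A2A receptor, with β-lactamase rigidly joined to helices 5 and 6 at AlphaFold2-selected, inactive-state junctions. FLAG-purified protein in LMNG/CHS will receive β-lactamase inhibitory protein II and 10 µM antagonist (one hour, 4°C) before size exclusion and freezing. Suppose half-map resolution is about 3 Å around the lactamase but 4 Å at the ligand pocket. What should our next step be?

The resolution gradient is the first thing to explain. The lactamase and its inhibitory protein form a compact, soluble mass that can dominate particle alignment, whereas the receptor lies in a disordered micelle. The ligand pocket is near the extracellular end, far from the fusion, so even slight bending at the junctions blurs it. At 4 Å, helices and some large side chains should be visible, but the ligand's orientation and contacts would be uncertain.

One concern is that the fusion distorts the receptor by constraining helices 5 and 6. Such a constraint could well hinder activation and alter agonist binding. ZM241385, however, favours the inactive state for which the junctions were selected, and it binds A2A receptors carrying other fusions in this region. Distortion would have to reach across the membrane and rearrange the pocket to invalidate the model. That is unlikely, and poorer resolution far from the alignment centre is not evidence for it.

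Another concern is ligand loss during size exclusion if the running buffer lacks antagonist. With affinity in the low nanomolar range, slow dissociation in the cold and receptor probably near micromolar concentration, retention and rebinding should keep occupancy substantial. Adding antagonist to later buffers is sensible, but there is no present reason to remake the sample.

The next step should be local refinement of the existing particles with a soft mask around the receptor, using the current poses and tight angular priors because the receptor alone gives a weak alignment signal. Subtraction of the fusion and micelle can be tried, along with focused classification without alignment to separate junction conformations. Each dataset should be processed independently, and the pocket judged by side-chain and ligand density that appears in both. If it improves to roughly 3.5 Å or better with a clear ligand shape, the pose can be modelled. Otherwise, the placement should remain provisional, and more particles or a stiffer junction would be warranted.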